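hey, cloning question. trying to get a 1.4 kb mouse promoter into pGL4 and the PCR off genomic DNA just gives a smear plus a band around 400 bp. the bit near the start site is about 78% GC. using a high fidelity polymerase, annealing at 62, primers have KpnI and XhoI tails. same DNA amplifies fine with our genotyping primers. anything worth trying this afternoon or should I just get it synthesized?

It's worth one more go, since that GC-rich stretch probably isn't melting properly.

- Add your polymerase's GC enhancer, or try 1 M betaine and 5% DMSO in separate reactions.
- Denature at 98°C for 3 minutes initially, then 15 seconds per cycle. Use 50 to 100 ng of DNA, 35 cycles and a one-minute extension.
- Run an annealing gradient from 60 to 72°C, as the 400 bp band could be mispriming. Calculate your primer Tms without the tails.

If you get even a faint 1.4 kb band, gel purify and reamplify it. Otherwise, try nested PCR with untailed outer primers, or order the synthesis. Run the sequence through the vendor's checker while the PCR is going, because 78% GC can add cost and time.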